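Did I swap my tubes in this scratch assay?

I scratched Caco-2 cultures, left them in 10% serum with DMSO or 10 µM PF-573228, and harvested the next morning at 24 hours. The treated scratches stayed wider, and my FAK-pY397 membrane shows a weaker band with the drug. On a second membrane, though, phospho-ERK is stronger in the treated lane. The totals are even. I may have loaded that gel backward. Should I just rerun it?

Your loading may be perfectly correct. Less pY397, slower healing and more phospho-ERK can all occur together in Caco-2 with this drug. The ERK increase can appear as soon as an hour after dosing and last through your harvest. Your weaker pY397 band is the evidence that FAK was inhibited.

Rerunning checks lane order, but it cannot show what happened earlier. Set up independent repeats, stopping drug and DMSO pairs at 1 h and 24 h, and measure both kinases from each tube. Report (pERK/ERK with drug) ÷ (pERK/ERK with DMSO at that time), and likewise for FAK. Use two-tailed tests, and estimate how many repeats you need from your first few, since next-day ERK tends to be noisy.

Do verify it in your own scratches. Results elsewhere include decreases and no effect, and confluence may matter. If you see an early dip followed by a rise, fill in the time course and measure closure over each stretch. Before calling any rise feedback, see whether it survives other doses and FAK depletion. The mechanism is unsettled.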